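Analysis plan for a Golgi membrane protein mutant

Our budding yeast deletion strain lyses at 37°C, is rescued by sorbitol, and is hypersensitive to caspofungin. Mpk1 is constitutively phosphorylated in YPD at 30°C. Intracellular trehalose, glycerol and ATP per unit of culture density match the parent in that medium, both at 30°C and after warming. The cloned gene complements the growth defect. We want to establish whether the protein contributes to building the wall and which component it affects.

These phenotypes report wall stress, which depends on both the wall's condition and the pressure inside it. They can mislead when a mutant accumulates glycerol and strains an otherwise fortified wall. Our strain has parental glycerol levels under the very conditions in which it shows stress, so that explanation does not apply. We will treat it as a candidate wall mutant, with no need to construct strains blocked in glycerol synthesis.

1. We will grow the parent, the deletion and the complemented strain to log phase in three independent cultures each, using the same medium at 30°C.

2. We will wash the cells, adjust them to an A600 near 0.7 in water, and record relative absorbance after adding 150 µg/ml Zymolyase 20T. Parallel suspensions without enzyme will reveal lysis caused by water alone. Faster digestion will support a defect, although resistance would not exclude one, since damaged walls are often remodeled.

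3. We will isolate walls and quantify glucan, mannan and chitin relative to cell dry mass, separating beta-1,3-glucan from beta-1,6-glucan by selective enzymatic digestion. Extra chitin will be treated as possible compensation.

4. Because the protein resides in the Golgi, we will compare the gel mobility of secreted invertase among the strains. Faster migration would suggest shortened mannan chains, and we will check that the difference disappears after Endo H treatment.

5. We will examine wall layers and bud necks by electron microscopy, scoring coded images so that the observer does not know the genotype.

6. We will report differences from the parent with confidence intervals, treating each culture as one replicate. A change will be attributed to the deletion only if complementation reverses it.

A reproducible change in composition or structure will support a role in wall biogenesis and identify the component to pursue. Any claim that the protein acts directly on that component will await biochemical work.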